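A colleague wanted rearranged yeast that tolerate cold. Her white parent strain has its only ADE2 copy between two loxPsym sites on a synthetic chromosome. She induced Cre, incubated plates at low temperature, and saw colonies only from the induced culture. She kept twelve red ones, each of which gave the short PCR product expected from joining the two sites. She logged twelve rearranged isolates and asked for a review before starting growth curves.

Counting selected colonies as rearranged is routine, and it fails when a blank uninduced plate is the sole evidence, since many induced survivors may have escaped Cre. Here, however, every retained colony displays a deletion in the synthetic chromosome itself, shown by its color and confirmed by its junction product. There are no escapers among these twelve, so the log entry stands and no additional reporter is needed. She should proceed with the growth curves alongside the parent. Which change, if any, improves cold growth is a question for later crosses.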